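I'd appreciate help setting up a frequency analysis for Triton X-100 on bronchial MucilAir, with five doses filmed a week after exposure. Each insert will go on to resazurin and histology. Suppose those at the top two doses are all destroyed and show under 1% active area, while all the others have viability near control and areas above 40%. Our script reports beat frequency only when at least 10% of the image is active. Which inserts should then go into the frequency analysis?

Most people would just apply the 10% filter, and here that is correct. It fails when surfactant kills most of an insert yet leaves enough apparent motion to pass, letting damaged tissue pose as functional. In your scenario, every destroyed insert falls far short of the threshold, so none can contribute a frequency.

Run the script unchanged. List the top two doses as destroyed, with frequency not measurable, rather than entering zero hertz. Use all the inserts from the lower three doses for your frequency comparison with vehicle.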